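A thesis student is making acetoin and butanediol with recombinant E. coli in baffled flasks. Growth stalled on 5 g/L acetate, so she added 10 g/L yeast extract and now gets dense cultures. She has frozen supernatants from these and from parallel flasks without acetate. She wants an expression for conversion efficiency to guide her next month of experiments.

The flasks contain twice as much extract as acetate, and extract also feeds the pyruvate pool from which both diols arise.

Write their combined titer as T = E + N, where E comes from the supplement and N is the gain due to acetate. Her parallel flasks estimate E, so efficiency is (T − E) / acetate consumed. In such rich broth, expect T to be close to E. Measuring E more precisely cannot enlarge N, so the month should go to changing the culture.

She should replace the extract with 0.88 g/L aspartate, given once, in buffered mineral medium with vitamins, trace metals and the same acetate. She should also try a host with ldhA and adhE deleted, even in baffled flasks. Aspartate gets growth started and is used up early, leaving a modest E and an N of around 0.25 g/L.

This reasoning lacks isotope confirmation. She can test it by running zero, single and double aspartate doses, each with and without acetate. Doubling should increase E and leave N unchanged.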